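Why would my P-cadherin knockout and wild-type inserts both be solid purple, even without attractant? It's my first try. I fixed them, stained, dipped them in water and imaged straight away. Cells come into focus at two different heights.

It sounds as though you missed swabbing off the cells that didn't migrate. The stain colours both sides of the membrane, which explains your two focal heights and the purple controls.

You can probably rescue these inserts. Wet them with PBS, gently twirl a damp cotton swab over the inside surface, including the edges, and repeat with fresh swabs until they come away clean. Leave the underside untouched. Rinse until the water runs clear, dry, and reimage. You should see one layer of cells, with fewer in the inserts without attractant.

If the underside is still packed, try 40,000 to 50,000 cells per 24-well insert in serum-free medium for 8 to 16 hours, swabbing before you stain. If the genotypes then look alike, try 12 hours of serum-free settling on the insert before adding attractant, since wild-type cells may need to rebuild junctions for a difference to show.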